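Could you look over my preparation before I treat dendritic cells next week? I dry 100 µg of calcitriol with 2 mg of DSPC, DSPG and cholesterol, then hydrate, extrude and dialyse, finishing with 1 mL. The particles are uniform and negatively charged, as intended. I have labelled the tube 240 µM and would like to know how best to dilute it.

Your tube is probably nearer 5 µM, because DSPC liposomes with cholesterol carry only about 2% of the calcitriol through extrusion and dialysis. Making them cationic will not help. Replace DSPC with unsaturated DOPC and expect roughly 60%, or 145 µM. Both versions have much the same size and zeta potential, so good particles do not establish drug content. These percentages come from a single laboratory, so measure calcitriol in your finished stock by reversed-phase chromatography. Then divide that concentration by your target concentration to get the dilution factor.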